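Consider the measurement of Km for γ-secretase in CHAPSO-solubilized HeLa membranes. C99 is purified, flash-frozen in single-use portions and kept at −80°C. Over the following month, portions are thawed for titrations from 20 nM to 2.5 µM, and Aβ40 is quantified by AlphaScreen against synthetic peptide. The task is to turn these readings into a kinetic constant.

The usual approach is to pool the runs and fit a hyperbola, trusting one batch to give consistency. Yet frozen C99, especially after a week, can stay highly active at saturation while low-substrate signals scatter, lag or step. Aggregates probably bridge the beads, inflating readings where product is scarce. Synthetic standards miss this effect.

Instead, purify C99 for each run and start reactions immediately after elution, neutralization and quantification. Read samples promptly, diluted below 5 nM C99, with matching C99 in the standards because it competes for the N-terminal antibody. If Aβ falls below the linear range, dilute less and match that concentration.

Next, serially dilute real reactions, particularly those with little substrate. Calculated concentration multiplied by dilution factor must stay constant within replicate error. If no range passes, repeat with fresh C99. Fit validated rates to v = Vmax[S]/(Km + [S]) and report an apparent Km.

The storage effect is one laboratory's qualitative observation, and a week is no proven safe limit, so test any frozen stock this way.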